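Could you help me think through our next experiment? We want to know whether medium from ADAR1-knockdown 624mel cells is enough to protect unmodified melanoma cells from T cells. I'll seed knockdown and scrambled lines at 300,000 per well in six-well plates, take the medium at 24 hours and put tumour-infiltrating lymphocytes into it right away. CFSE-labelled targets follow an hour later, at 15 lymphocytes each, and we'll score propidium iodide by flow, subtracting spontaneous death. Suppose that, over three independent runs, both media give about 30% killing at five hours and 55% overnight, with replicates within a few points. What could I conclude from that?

Your two media could differ in more than the knockdown itself. Equal seeding doesn't guarantee equal cell numbers at harvest, so one may be more depleted of nutrients, which could affect the lymphocytes and wouldn't be removed by subtracting spontaneous target death. However, 300,000 cells in a normal six-well volume should deplete little in 24 hours. To hide protection, that difference would also have to offset it almost exactly at both time points, which is unlikely.

The medium also differs from a knockdown culture in having no cells to replenish it. A protective factor could decay after collection, and that loss wouldn't cancel against the scrambled control, which would have less to lose. But your lymphocytes go in immediately, and targets follow within an hour. A factor lasting a few hours would cover much of the five-hour assay, so decay could explain a fading overnight effect much more easily than no effect at either time. Something lasting only minutes could be missed, but it would hardly accumulate in the medium anyway, and would be a local signal outside the question you're asking.

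The assay also has room to show protection, since killing of 30% and 55% is well clear of both floor and ceiling. With replicates within a few points, a fall from 30% to 20% should be evident.

You could therefore conclude that 24-hour medium from ADAR1-knockdown cells is not sufficient to protect unmodified targets appreciably, relative to scrambled medium, under these conditions. If the knockdown cells themselves resist these lymphocytes, that points towards a cell-intrinsic or contact-dependent mechanism, although it doesn't exclude very short-range signals or factors released only during T-cell attack. A sensible next experiment would be to mix differently labelled knockdown and unmodified targets and see whether protection stays with the knockdown cells.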